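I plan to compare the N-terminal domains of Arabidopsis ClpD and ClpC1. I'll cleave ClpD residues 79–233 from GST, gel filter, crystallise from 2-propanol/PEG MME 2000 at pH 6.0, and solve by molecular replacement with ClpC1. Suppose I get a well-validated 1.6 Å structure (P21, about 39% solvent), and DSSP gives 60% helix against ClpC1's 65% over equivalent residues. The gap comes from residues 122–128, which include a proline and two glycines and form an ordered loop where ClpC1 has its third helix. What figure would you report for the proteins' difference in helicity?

DSSP assigns helix from backbone hydrogen bonds, which are well defined at 1.6 Å. Seven residues out of 155 is about 4.5%, so that one segment accounts for the gap. With only 39% solvent, could a neighbouring molecule have pushed it out of shape? Packing often shifts flexible loops or frays helix ends, but it rarely unwinds a whole helix. Here the sequence already explains the loop, since proline lacks the amide hydrogen a helix needs and glycines favour nonhelical conformations. I'd report ClpD as about 5 percentage points less helical than ClpC1 (60% versus 65% over equivalent residues), with an ordered loop at 122–128 replacing ClpC1's third helix.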